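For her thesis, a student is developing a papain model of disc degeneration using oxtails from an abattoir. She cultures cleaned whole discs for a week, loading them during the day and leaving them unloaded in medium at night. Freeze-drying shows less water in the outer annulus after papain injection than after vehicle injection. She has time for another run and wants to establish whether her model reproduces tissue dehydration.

Most people would first test papain against vehicle and call a significant drop dehydration.

**Question 1. Why does that fall short?**

The controls may have changed. Their outer annulus can take up medium, probably because the surrounding muscle and ligament are gone. Papain discs can then look dry while remaining near native hydration, and control swelling may explain roughly the whole gap. Only a fresh baseline reveals which group moved.

**Question 2. How should she run the next experiment?**

Evidence is thin and laboratories differ, so she should check for swelling in a fresh-versus-vehicle pilot and use it to choose her sample size. She should also set a margin for calling two groups equivalent.

The essential step is to randomize each animal's discs to day 0, vehicle and papain, sampling day 0 on the day of dissection. She should standardize washing and harvest cultured discs at the same point in the loading cycle.

She then takes about 50 mg each of outer annulus, inner annulus and nucleus, weighs them separately at once, and lyophilizes them to constant mass. Water (%) equals 100 × (wet − dry)/wet. For each region, she estimates vehicle minus day 0, papain minus day 0 and papain minus vehicle, accounting for animal and adjusting confidence intervals for multiple comparisons.

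**Question 3. What can she conclude?**

Papain below day 0 supports dehydration. If vehicle is also above day 0, she reports both contributions. If vehicle is raised and the papain minus day 0 interval fits inside her margin, treated tissue lacked the culture swelling, which does not prove protection. An interval that includes zero but extends beyond the margin is inconclusive.

She should confirm digestion by measuring glycosaminoglycan in dried tissue and medium. The nucleus can lose much of it with little change in water, and an outer annulus water gap need not reflect local digestion.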